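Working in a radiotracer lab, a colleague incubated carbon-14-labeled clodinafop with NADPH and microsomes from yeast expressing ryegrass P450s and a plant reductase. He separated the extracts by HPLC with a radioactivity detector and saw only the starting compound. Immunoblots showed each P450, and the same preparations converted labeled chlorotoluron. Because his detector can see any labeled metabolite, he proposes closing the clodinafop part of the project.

Closing it now would be premature. A radioactivity detector can report only what the incubation produces, and yeast microsomes can yield no detectable clodinafop product from a P450 that oxidizes it in intact cells. Chlorotoluron conversion does not validate the assay for clodinafop, and neither does a band on a blot.

He should feed labeled clodinafop to induced cultures of each strain for 24 hours, with empty-vector cultures alongside. He should then compare radiochromatograms of the supernatants, paying attention to minor peaks, and identify any P450-dependent product by LC–MS, using unlabeled material if necessary. An enzyme known to oxidize clodinafop should accompany both the cultures and the microsomes. If he has none, his negatives must carry that qualification.

This behavior occurs with some wheat CYP81s, and its cause is unsettled, so only the feeding test will show whether his ryegrass enzymes share it. He should also avoid making cultures his sole assay. Nicosulfuron can fail in the opposite direction and should begin in microsomes with NADPH and a maize CYP81A9 control.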